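A microbiologist would naturally assume that two lactoferrin products with equal iron-binding capacity inhibit yeasts equally, since this milk protein withholds iron. Yet pure, intact material can be much weaker than dairy powder, probably because the powder contains more potent protein fragments.

A biochemist might similarly trust purified clotting factor X. However, traces of its activated form can distort its measured binding to some particles, possibly by cutting their surface proteins. In each case, the named protein gets credit for what a minor companion may be doing.

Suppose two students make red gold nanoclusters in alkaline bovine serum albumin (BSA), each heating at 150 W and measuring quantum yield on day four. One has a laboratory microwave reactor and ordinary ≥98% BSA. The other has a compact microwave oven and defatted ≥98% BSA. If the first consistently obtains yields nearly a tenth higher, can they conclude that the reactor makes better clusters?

The protein's preparation changes along with the factor being tested. Whatever travels with each preparation will then shift every replicate alike.

| Named material | Accompanying substance | Mistaken explanation |
|---|---|---|
| Lactoferrin | Fragments, probably responsible | The intact protein is potent |
| Factor X | Active enzyme | The particles bind differently |
| BSA | Bound fatty acids | The reactor is better |

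The rows share a pattern, with different chemistry. For these clusters, fatty acids modestly raise the yield, probably through more rigid or less polar surroundings. That favours the first student by about the whole supposed gap, so the reactor may contribute nothing.

They should repeat the comparison from one bottle, choosing ≥98% BSA that has not been defatted. Alternatively, both can use the defatted bottle with six equivalents of palmitic acid, which raises its yield by about a quarter. Each should then add 62 µL of 15 mg/mL ethanol stock per 40 mg of BSA at the same stage, either before or immediately after synthesis.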